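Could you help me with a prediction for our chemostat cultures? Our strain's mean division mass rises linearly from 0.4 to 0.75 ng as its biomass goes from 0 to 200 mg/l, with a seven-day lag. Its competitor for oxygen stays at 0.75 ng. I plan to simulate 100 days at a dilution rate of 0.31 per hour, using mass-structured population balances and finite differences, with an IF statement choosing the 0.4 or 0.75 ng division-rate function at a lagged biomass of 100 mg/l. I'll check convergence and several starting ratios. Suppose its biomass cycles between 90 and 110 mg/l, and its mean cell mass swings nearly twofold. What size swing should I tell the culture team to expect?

Let's draw the strain's response first: a straight line rising 0.35 ng over 200 mg/l. At 90 mg/l we get a division mass of about 0.558 ng, and at 110 we get 0.593 ng. That is a swing of 0.035 ng, or about 6%.

Now we draw the IF statement, which jumps the full 0.35 ng whenever lagged biomass crosses 100. Over this range, we have exaggerated the response tenfold, and that produces the nearly twofold swing. Convergence checks and different starting ratios will only reproduce the same wrong rule.

Can we keep the biomass cycle, then? We can't assume so, because an abrupt switch with a delay readily generates oscillations. The gentler real slope could give a steady state or a quite different cycle, and nothing in it singles out 100 mg/l.

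So we shouldn't tell the team to expect twofold. If biomass really cycles between 90 and 110 mg/l, we'd expect mean cell mass to vary by roughly 6% from trough to peak, and there may be no sustained swing at all. Before giving a firm forecast, we should rerun with division mass equal to 0.4 + 0.00175 times the lagged biomass, capped at 0.75 ng.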